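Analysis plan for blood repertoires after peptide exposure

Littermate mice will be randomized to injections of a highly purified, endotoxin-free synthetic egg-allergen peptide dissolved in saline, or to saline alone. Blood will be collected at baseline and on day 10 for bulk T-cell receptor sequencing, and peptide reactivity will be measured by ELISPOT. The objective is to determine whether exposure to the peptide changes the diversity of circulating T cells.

The peptide is given in saline alone, with no vector or adjuvant. Viral delivery would require a sequenced empty-vector arm, because the preparation itself can depress bulk diversity as much as the complete vaccine, whatever ELISPOT shows. Here there is no such preparation, and saline is already the matched control.

We will therefore use the ordinary analysis. After equalizing depth, we will compute D = exp(−Σ p ln p) from clonotype frequencies p and compare each mouse's log10(D_day10/D_baseline) between arms. A reliable difference will be attributed to peptide exposure.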